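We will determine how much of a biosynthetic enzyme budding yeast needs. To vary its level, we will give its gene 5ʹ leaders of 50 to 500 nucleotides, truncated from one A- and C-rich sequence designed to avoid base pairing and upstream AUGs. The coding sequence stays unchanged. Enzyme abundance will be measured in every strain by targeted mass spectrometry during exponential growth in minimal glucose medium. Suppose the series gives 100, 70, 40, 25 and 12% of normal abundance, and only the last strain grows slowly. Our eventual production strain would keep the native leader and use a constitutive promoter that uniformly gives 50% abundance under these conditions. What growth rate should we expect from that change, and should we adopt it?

The proposed 50% lies between strains at 70% and 40% that both grow normally, and even 25% is enough. Growth therefore starts to suffer somewhere between 25% and 12%, as I might expect for a biosynthetic enzyme with spare capacity. What matters is whether a curve made by changing leaders carries over to a promoter change.

Reading growth from abundance assumes that each measured molecule is equally useful however its level was set. The coding sequence is unchanged, and the leaders lack upstream AUGs, so I have little reason to expect a different protein. They should mainly affect initiation or message stability, leaving elongation and folding much the same. I also need not know why each leader gives its level, because the protein is measured directly.

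A long leader might impose some burden of its own, but that would make the slow strain exaggerate the need for enzyme. It would not explain away normal growth at 40% and 25%. Restoring the native leader could restore translational control, but the stated 50% already includes that effect.

A population average can conceal cells with too little enzyme, particularly when a promoter fires in rare bursts. Here expression is uniform, with a twofold margin above a level that suffices. Feedback through the native promoter could have raised expression in the leader series, but mass spectrometry would have counted that too. Losing inducibility might matter in another medium or under greater pathway demand, although neither is part of the stated comparison.

I would expect an essentially wild-type exponential growth rate in minimal glucose, and I would adopt the promoter. My one check would be to compare the finished production strain's growth with that of its native-promoter parent in replicate cultures under those conditions. This remains a forecast until that strain exists, but I am quite confident in it, because 50% sits comfortably inside the flat part of the curve.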